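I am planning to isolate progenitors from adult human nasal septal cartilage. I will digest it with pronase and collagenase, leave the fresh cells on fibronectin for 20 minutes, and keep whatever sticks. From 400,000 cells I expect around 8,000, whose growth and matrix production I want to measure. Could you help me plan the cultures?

Expect nearer 200,000. About half of a fresh septal digest attaches, probably because ordinary chondrocytes also bind fibronectin. Labs get differing results with this selection, so test it before discarding anything.

First, plate digest on fibronectin-coated and BSA-coated wells for 20 minutes, wash and count. Heavy attachment on fibronectin alone indicates widespread binding, while similar counts suggest nonspecific sticking. If attachment is high, provisionally allow culture area for 55%, with room for 35–70%, and adjust after your first digests. If it is low, use your own figure.

Most importantly, grow attached, unattached and unsorted cells from each donor. Stain the fresh digest, then all three at first passage. CD44 and CD90 rise in culture regardless of selection, so positivity won't demonstrate enrichment.

Compare growth, matrix, collagen I and II expression, and bone, fat and cartilage differentiation. Attached cells have no detectable edge in early growth or in glycosaminoglycan content in unsupplemented alginate. Work with the unsorted digest unless selection beats it on the outcome you need.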